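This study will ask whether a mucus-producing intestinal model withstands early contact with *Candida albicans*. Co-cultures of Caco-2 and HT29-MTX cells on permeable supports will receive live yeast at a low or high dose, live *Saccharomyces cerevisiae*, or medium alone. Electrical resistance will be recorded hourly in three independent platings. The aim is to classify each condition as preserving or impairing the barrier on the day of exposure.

Classification will rest on tracer flux and junction proteins. On plain Caco-2 monolayers, live yeast elevate resistance for about six hours, even while high-dose *C. albicans* disrupts junctions. That rise is not established in models with mucus, but a tracer costs little and will be included.

The primary outcome will be relative Lucifer Yellow flux at eight hours, after apical addition at 1 mg/mL. Basal fluorescence, F, will be measured hourly from time zero (425 nm excitation, 540 nm emission). Within each plating, we will calculate 100 × (treated F(t) − F(0)) / (medium-only F(t) − F(0)). Null values before seven hours will be treated as inconclusive, because leakage follows damage with a delay.

Early outcomes will be ZO-1 continuity at two hours and membrane ZO-1 and occludin at two, four and six hours. Cell death will be measured concurrently as another route for dye passage.

Whatever its resistance, a condition will be classed as impairing the barrier if flux is reliably above 100 or junctions are disrupted, and as preserving it if neither occurs.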